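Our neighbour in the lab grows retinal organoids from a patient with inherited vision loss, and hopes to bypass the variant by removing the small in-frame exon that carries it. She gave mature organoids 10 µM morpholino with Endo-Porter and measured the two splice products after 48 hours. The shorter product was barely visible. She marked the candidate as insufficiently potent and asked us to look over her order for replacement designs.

Candidates are usually judged within days, but that can discard a good oligo, because skipping in mature organoids may accumulate for weeks. Before reordering, she should compare single and weekly 10 µM treatments for a month, with age-matched control-oligo wells. Each week, she should calculate 100 × skipped / (skipped + full-length). Roughly a third after one dose, or over half with repeats, is plausible by week four. Raising concentration comes last, since toxicity appears around 25 µM. Support for this pattern is limited, so her time course must confirm it.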